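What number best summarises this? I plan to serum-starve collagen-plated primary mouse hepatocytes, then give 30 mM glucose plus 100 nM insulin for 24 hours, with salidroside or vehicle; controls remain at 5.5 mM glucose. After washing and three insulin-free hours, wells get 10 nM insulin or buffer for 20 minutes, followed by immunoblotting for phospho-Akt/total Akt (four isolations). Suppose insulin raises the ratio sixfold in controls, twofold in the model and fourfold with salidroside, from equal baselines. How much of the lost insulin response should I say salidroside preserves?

Let's put the three responses on one scale, with the shared baseline set to 1. Insulin adds 5 units in controls, 1 in the model and 3 with salidroside. The model therefore loses 4 units, and salidroside retains 2 of them.

Before we trust that, could leftover insulin from the 100 nM treatment distort the folds? If it kept basal phospho-Akt high, we would see a smaller fold rise even with an unchanged stimulated signal. But we have washed and waited three hours, and the baselines are equal, so that explanation falls away.

Could the blot compress the top of our scale? If the true control response were eightfold, our answer would drop to a third. That takes appreciable saturation, which we have no reason to suspect with exposures in the linear range.

So we calculate (4 − 2)/(6 − 2) and say that salidroside preserves about 50% of the insulin-stimulated Akt phosphorylation otherwise lost in the model. We work this out within each isolation and report the mean and spread alongside the sixfold, twofold and fourfold responses. Because salidroside is present during induction, we describe this as partial prevention of the loss.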